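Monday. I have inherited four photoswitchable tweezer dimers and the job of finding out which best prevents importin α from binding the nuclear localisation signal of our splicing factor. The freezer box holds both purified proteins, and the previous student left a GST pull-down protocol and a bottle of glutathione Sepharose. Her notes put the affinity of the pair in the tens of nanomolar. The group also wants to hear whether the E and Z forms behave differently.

Above all, I need to take this comparison off the beads. These dimers can cling to glutathione Sepharose, and her protocol could then reward whichever stays in solution while missing good inhibitors. I will order a Cy5-labelled signal peptide today and measure anisotropy.

With 50 nM peptide in PBS, an importin titration gives my baseline KD. Next I will irradiate each dimer at 520 nm for E or 365 nm for Z and preincubate it at 20 µM with fresh peptide. Importin comes last, on a fixed schedule, because a complex this tight may resist displacement. Its stock must contain matching peptide and dimer.

My fit is r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), with peptide total F, importin total x, S = F + x + KD, and r0 and rmax as the curve's endpoints. The score is apparent KD over baseline KD. Curves that never plateau may leave ties. A peptide could also miss isomer effects needing the whole protein, so I will check those by full-length pull-down only where bait-free beads retain neither colour nor prey.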